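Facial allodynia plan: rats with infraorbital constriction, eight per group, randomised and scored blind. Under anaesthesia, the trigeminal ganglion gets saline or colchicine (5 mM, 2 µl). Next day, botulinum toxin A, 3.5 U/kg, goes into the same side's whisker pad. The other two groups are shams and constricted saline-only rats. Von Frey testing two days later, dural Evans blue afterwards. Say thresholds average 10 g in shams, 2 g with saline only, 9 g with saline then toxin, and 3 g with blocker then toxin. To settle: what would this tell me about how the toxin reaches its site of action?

The toxin starts in the whisker pad, where it can remain, drain away or enter nerve endings. Any that remains could silence local terminals or weaken whisker muscles, while any that escapes could act through the circulation. Both routes should survive colchicine placed in the distant ganglion. Toxin entering sensory endings can instead travel along microtubules to the ganglion and beyond, and colchicine would strand this fraction on the way.

Colchicine could itself spread, but the dose is only 10 nmol, about 4 µg, so little should reach the pad. It could also disturb the neurons that generate the withdrawal response, and no group receives it alone. To mislead, it would have to cancel about 6 g of continuing toxin relief through separate sensitisation, happening to land near the untreated value. That is possible but unlikely, since interrupting transport in injured sensory nerves tends to leave hypersensitivity unchanged or reduce it. Constricted rats given colchicine alone would test this directly.

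At the final measurement, toxin restores 7 g of the 8 g deficit, but only 1 g after colchicine, so roughly 85% of the benefit is lost. Evans blue follows albumin leaking from dural vessels, so it reports a downstream effect without locating the toxin.

The likeliest reading is that the toxin needs axonal transport in trigeminal neurons, consistent with retrograde movement from the pad, and that local action or blood-borne spread alone is insufficient. The result does not distinguish action in the ganglion, central terminals or dural endings, or demonstrate transfer between neurons.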